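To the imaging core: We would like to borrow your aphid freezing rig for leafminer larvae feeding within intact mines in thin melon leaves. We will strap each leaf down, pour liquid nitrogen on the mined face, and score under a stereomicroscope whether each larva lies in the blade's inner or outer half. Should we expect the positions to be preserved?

Ice damage is the usual worry, but your scoring needs no cellular detail. The step I checked was pouring liquid over something you intend to locate, because new liquid can detach whatever it reaches. Even antibodies on a biosensor can come off when antigen binds them, making binding read low.

Dislodgement by pouring requires that the stream reach the animal. It reaches exposed aphids and tends to pull out their stylets, so we hang them below the leaf and pour on the other face, retaining stylets at best half the time.

Your larvae are enclosed by epidermis, so the stream never strikes them. Expect each to remain in the half where it was feeding. Pour on the mined face as proposed, and score normally.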